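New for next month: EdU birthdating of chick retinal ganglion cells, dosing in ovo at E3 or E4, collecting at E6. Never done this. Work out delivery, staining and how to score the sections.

I'd treat this as cumulative labeling, because EdU persists in the egg. Ganglion cells that finished their last S phase before dosing stay unlabeled, while later ones are positive.

1. Window and stage the eggs, aiming for six survivors per age, plus vehicle controls.
2. Drip 100 µl of 500 µM EdU in warm PBS onto the embryo through a small tear in the overlying membranes, then reseal. Pilot this alongside half and double doses, since EdU can be toxic.
3. At E6, pierce the corneas and fix in 4% PFA for two hours. Sink in 30% sucrose and cut 12 µm cryosections through the optic nerve head.
4. Permeabilize in 0.5% Triton for 20 minutes and click for 30, using fresh ascorbate additive. Follow with Brn3a antibody overnight, secondary and DAPI. Islet1 catches younger ganglion cells but also labels some amacrines.
5. Score single confocal planes blind, marking Brn3a nuclei before viewing EdU. Count three sections per embryo, separating central from peripheral retina, and report each embryo's EdU-negative percentage.

Expect few negatives after E3 dosing and more after E4, mainly centrally. The difference estimates the fraction born between doses.

Collect a pilot embryo four hours after dosing to confirm uptake. At E6, nearly all progenitors should be labeled, otherwise poor delivery could masquerade as early birth.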